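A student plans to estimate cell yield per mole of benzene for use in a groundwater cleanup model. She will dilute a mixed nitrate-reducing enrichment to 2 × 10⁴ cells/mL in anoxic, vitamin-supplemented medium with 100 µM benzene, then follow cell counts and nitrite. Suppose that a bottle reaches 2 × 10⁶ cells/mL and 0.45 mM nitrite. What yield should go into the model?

**1. Can she calculate a yield from these readings?**

No. Dividing nitrite by 10 suggests 45 µM benzene consumed, but the true amount could be zero. In one enrichment under such conditions, cells multiply and nitrite reaches roughly 0.5 mM before benzene is touched. Her calculation could therefore divide unrelated growth by imaginary consumption.

**2. Would waiting longer and subtracting 0.5 mM solve this?**

It would not, because that value is not a general threshold. Moreover, nitrite in that enrichment rises more slowly during degradation, so converting the remainder understates consumption severalfold and inflates the yield.

**3. How should she obtain the number?**

She should count cells and assay nitrite in both fed bottles and a few identically inoculated benzene-free bottles, treating matching increases as background. She should follow each fed bottle's benzene by gas chromatography and select an interval in which it falls. The community's apparent yield is the increase in total cells over that interval, less any background growth, divided by the moles of benzene lost. That is the value she should use.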